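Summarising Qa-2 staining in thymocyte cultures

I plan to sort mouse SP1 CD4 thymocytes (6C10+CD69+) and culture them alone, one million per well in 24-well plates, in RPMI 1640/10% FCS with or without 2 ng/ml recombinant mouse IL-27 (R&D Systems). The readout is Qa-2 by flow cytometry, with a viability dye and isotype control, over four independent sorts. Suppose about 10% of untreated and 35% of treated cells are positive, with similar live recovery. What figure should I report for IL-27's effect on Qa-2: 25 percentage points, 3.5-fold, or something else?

I first wonder whether background staining cancels between the arms. A shared background largely drops out of a difference, but not a ratio: if 2% were falsely positive in each, subtraction would leave 25 points while moving 3.5-fold to about 4.1-fold. IL-27 could change the background itself, but explaining this gap would take a large shift that isotype staining of each condition should reveal.

Could I be comparing different sets of survivors? With similar live recovery, IL-27 would have to rescue many positive cells while removing about as many negative ones, which seems unlikely.

I also know that Qa-2 is an interferon-responsive class I molecule, so IL-27 might induce it directly through STAT1. That would matter for a claim about maturation, but the question concerns Qa-2 itself, and direct induction counts as a real effect.

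I would report an increase of 25 percentage points, from 10% to 35% of live cells, with a confidence interval from the four paired differences and live recovery alongside. The 3.5-fold figure is fine as a secondary description of the positive fraction, though it does not measure expression per cell.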